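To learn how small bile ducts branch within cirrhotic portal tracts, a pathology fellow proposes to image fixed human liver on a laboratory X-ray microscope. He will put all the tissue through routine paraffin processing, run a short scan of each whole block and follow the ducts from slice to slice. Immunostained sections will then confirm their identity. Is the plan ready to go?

Test one narrow paraffin core first, using a long scan, drift correction and phase retrieval, and check its ducts against histology, since success differs among labs. Optimized scans can resolve nuclei, but unoptimized ones show only coarse liver structure.

If contrast falls short, freeze-dry adjacent fixed, unstained tissue. By visual assessment, this reveals portal triads, sinusoids and some nuclei, and immunostaining still works. Volume falls to around 30%, going by very few specimens. Switch only if ducts become easier to follow, your antibody works and that shrinkage is acceptable.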